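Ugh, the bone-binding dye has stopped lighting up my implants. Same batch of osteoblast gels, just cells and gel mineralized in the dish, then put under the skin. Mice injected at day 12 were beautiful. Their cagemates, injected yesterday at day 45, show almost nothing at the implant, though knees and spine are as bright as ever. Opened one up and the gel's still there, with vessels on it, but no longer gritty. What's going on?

The implants have most likely lost their mineral. Under the skin, without an inducer such as BMP-2, mineral in these gels can last a few weeks and be largely resorbed from about week 5, so day 45 was probably too late. Bright knees and spine show the dye and injection worked, vessels make poor delivery less likely, and the missing grit fits. The day 12 signal may simply have been dye binding mineral made in the dish.

There are three explanations, which can overlap:

1. The osteoblasts died or stopped depositing, and the mineral dissolved. Culture mineral is often poorly crystalline and loses its beta-glycerophosphate supply at implantation. Thinner gels help survival, while hydroxyapatite particles or BMP-2 support lasting mineralisation.
2. Macrophages, giant cells or osteoclasts removed it. A more stable ceramic helps here too, as does an immunodeficient or syngeneic host if the cells are being rejected.
3. Less likely, mineral remains but a capsule limits dye access. In that case, follow it by CT.

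Micro-CT the opened gel beside a preimplantation spare, or do von Kossa on both, without decalcifying. If the mineral is gone, H&E, TRAP and a donor cell marker will help separate the first two. Don't leave samples sitting in unbuffered formalin, which can dissolve what remains.

If you only need a bright target, image at about two weeks and finish by three. For longer studies, add BMP-2 at implantation to form lasting bone, or add ceramic. Include a cell-free control, since host-made bone and ceramic bind the dye too. Timing varies with cells and gel, so check days 12, 21, 30 and 45 to find your usable window.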